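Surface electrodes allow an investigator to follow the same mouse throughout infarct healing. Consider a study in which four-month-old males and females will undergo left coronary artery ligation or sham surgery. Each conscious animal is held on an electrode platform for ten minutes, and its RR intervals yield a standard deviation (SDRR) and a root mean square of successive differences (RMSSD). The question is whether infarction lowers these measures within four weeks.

The detectable effect depends chiefly on the strain's starting variability on that platform. The customary C57BL/6 mouse has very little when restrained, so infarction hardly changes either measure. In C57BL/6 × 129/Sv F1 hybrids, starting values are approximately three to four times greater, and reductions of roughly 60–80% are possible. This pattern may not hold in every laboratory, as reports are mixed, and it must be verified before surgery.

Obtain hybrids such as B6129SF1/J and a few C57BL/6 comparators. Acclimatise them as planned, record for ten minutes, and confirm a severalfold difference. Record again ten minutes after intraperitoneal atropine at 0.5 mg/kg plus propranolol at 1 mg/kg. Look for the strains to converge, since RMSSD falls in both regardless of suitability.

Calculate group sizes from the hybrids' pilot spread, assuming a smaller reduction than that quoted above. Infarction kills about half of hybrids, so ten survivors require about 25 males or 20 females. Compare with shams on days 3, 7, 14 and 28, avoiding the surgical and analgesic effects of day 1.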